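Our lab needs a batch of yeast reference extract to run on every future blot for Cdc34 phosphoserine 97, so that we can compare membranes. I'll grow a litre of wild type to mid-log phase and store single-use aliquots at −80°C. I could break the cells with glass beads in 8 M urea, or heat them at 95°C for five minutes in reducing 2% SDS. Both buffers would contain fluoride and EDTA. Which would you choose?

Both methods denature proteins, so they look equally protective. But stopping the enzymes that remove a modification is different from showing that the modification can still be detected afterwards. A preparation chosen to prevent one kind of loss can bring another, and a good protein yield tells you nothing about that.

Which method suits a given site has to be found by experience. For this one, hot SDS extraction can leave the phospho antibody with nothing to see, inhibitors or not, although total Cdc34 is readily detected. Bead lysis in urea allows detection without enrichment. The methods differ in several ways, so heat itself isn't proven guilty. With the hot method you risk a freezer box of blank references, each suggesting that a perfectly good blot has failed.

I'd choose beads and urea. Since the evidence is qualitative and rests on one antibody, confirm it with yours before committing the batch. Pellet the culture at 4°C and freeze it immediately in liquid nitrogen, setting aside two small portions. Extract one in hot SDS. Break the other in about 300 µl of the urea buffer with 0.5 mm beads, in three one-minute rounds with cooling, aiming for 5 µg of protein per µl. Add loading buffer without heating, run 50 µg of each on the same gel, and probe for phosphorylated and total Cdc34. If urea gives the better ratio, as it should, process the rest that way and label the aliquots "do not heat".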